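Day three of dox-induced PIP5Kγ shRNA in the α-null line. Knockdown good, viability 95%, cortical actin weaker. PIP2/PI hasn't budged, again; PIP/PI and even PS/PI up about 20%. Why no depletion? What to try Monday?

My best bet is that PIP2 has fallen modestly and the ratio hides it. Losing both α and γ may lower PI even in viable cells, and PIP/PI and PS/PI rising together points to PI dropping about 17%. Against PS, PIP is flat and PIP2 is down about 17%, which would fit the weaker cortex.

Before Monday, I'll recalculate the existing runs against internal standards and cell number, protein or PC. If PS holds while PI and PIP2 fall, that's the explanation. These normalizers may be too noisy to resolve 17%, in which case I'll call the PIP2 change undetermined. If PI clearly holds, PS and PIP really rose, leaving these possibilities, likeliest first:

- Remaining PIP5Kβ or residual γ maintains the bulk pool. I'd check γ protein and β transcript, then add β siRNA or extend dox to five or six days.
- γ supplies a local pool that barely registers in whole-cell lipids. Plasma membrane PI(4,5)P2 staining or a weakly expressed Tubby or PLCδ1 PH reporter would be a better readout.
- Slower consumption offsets slower synthesis. Following PIP2 recovery after a brief PLC-coupled stimulus should expose a defect that resting levels hide.

On Monday, I'll plate uninduced cells for a 30-minute pan-PIP5K inhibitor treatment, titrated into the micromolar range against vehicle. That leaves little time for PI loss or adaptation. If PI holds, PIP2/PI is usable, and I'll confirm any drop with a second compound.

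I'll also plate the line with and without dox, alongside a non-targeting shRNA treated the same way, since dox itself can alter metabolism. I'll harvest triplicates on days three and six, refresh dox every 48 hours, and seed for equal confluence at harvest. Sister wells will give counts and a γ blot. The lipid dishes get a direct cold acid quench and internal standards, then go through as one batch, with each lipid reported separately. A β siRNA arm can wait until I know PIP2 is really maintained.

If PIP2 per cell falls only with β knockdown added, the isoforms are covering for each other. If it stays flat throughout, I'll move to imaging and the recovery assay, and test whether shRNA-resistant γ restores the cortex while kinase-dead γ doesn't. Rescue by both would suggest scaffolding, and rescue by neither an off-target effect.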